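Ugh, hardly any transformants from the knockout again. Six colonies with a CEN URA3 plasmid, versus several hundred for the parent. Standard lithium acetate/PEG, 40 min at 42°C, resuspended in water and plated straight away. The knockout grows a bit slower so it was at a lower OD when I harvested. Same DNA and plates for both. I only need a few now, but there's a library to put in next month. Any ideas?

My best bet is that the knockout is dying during the procedure. Forty minutes at 42°C followed by water is hard on a strain with a weak wall or poor stress tolerance. For now, streak out the six and check two or three, since they are probably all you need.

For the library, I'd work through these in order:

1. Heat shock may be killing it. Compare 0, 10, 20 and 40 minutes at 42°C, each after 30 minutes at 30°C in the PEG mix. If it can't take any heat, try a longer incubation at room temperature.

2. It may be lysing in water or on plating. Spin gently, resuspend in 1 M sorbitol and use selective plates containing 1 M sorbitol. An hour or two in YPD with sorbitol before plating may help too, provided the strain tolerates high osmolarity.

3. You harvested fewer cells. That probably explains a few fold at most, but start it earlier, allow two doublings, harvest at an OD600 of 0.6 to 1.0 and use about 10⁸ cells per reaction.

4. The transformants may just be slow, so keep the plates for five or six days.

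To tell these apart, plate dilutions of both strains on YPD before the shock and after resuspension, comparing water with sorbitol. If the knockout's survival collapses, work on the first two. If survival is normal but transformants per viable cell stay low, it takes up DNA poorly, as some endocytosis mutants do. Then switch to electroporation, at about 1.5 kV in a 2 mm cuvette with cells in cold sorbitol. Another fallback is to transform while it carries the wild-type gene on a plasmid you can later lose.

Pilot the best condition with actual library DNA, and scale up by adding reactions rather than more DNA per tube, aiming for five to ten times as many colonies as library clones. Use your original knockout stock, because these six survivors could carry suppressors.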